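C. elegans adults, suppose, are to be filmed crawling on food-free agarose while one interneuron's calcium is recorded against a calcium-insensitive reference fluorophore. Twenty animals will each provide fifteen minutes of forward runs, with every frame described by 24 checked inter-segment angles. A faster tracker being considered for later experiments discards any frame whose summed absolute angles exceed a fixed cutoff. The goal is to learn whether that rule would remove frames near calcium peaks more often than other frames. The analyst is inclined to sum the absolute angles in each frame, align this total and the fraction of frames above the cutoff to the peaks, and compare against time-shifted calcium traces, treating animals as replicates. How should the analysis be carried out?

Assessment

Summing absolute angles throws away the direction and location of each bend, so a deep local curve and several shallow ones can give the same total. That would matter if you were asking which posture the neuron encodes. Here, though, the tracker discards frames using that very sum, so whatever the sum ignores, the tracker ignores too. The fraction above the cutoff directly measures the loss you care about, and the aligned total shows how close the remaining frames come to rejection.

Bending can also shift the neuron's focus and create apparent calcium changes. Your reference fluorophore experiences the same movement, so the ratio largely cancels this. Moreover, you are asking whether frames near the measured peaks would be removed, which requires no claim that the neuron causes the bending.

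Successive frames are strongly correlated, because both crawling and calcium change over seconds, and counting them as independent would exaggerate your certainty. Shifting the calcium trace within each animal preserves that temporal structure while breaking its alignment with posture. Rhythmic crawling could bring some shifts back into phase, but fifteen minutes contains hundreds of undulations with drifting timing, so a broad range of shifts gives a fair comparison. Treating the twenty animals as replicates then prevents one unusually curved or active worm from supplying false precision.

Calcium also lags electrical activity, which could displace any association from the moment of the peak. Viewing the aligned time course will show such an offset, and the frames you want to protect are defined by the calcium signal anyway.

I am confident that the analyst's approach answers your question for forward runs under these conditions. Apply the tracker's cutoff to each frame's summed absolute angles, align the total and the rejected fraction to the peaks, and compare each animal with its own shifted traces. Then report the excess rejection near peaks, with its uncertainty across the twenty animals. Go ahead as planned.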